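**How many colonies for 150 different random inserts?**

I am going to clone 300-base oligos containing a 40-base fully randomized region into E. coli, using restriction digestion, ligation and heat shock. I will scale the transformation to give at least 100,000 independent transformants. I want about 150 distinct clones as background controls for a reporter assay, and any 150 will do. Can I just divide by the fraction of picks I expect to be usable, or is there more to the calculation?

**Best answer:** That calculation is fine. Skew introduced by cloning matters when you need most members of a defined pool back, and then you have to forecast from the plated colonies. You will accept any small sample of an enormous library, and your independent transformants will outnumber your picks by hundreds to one. Most picks will be distinct even if representation is uneven.

Divide 150 by the expected fraction of intact, unmixed clones and add a few spares. Pick that many, verify them by sequencing as usual, and discard any duplicates.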